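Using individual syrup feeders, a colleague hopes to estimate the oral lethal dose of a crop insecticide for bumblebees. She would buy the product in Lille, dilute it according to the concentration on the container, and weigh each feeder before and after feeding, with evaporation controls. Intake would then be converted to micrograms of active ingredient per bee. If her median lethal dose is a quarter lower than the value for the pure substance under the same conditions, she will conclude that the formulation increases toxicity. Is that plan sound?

Weighing feeders establishes how much syrup each bee drinks, but its insecticide concentration remains an assumption. Assays of crop insecticides and fungicides from French packs span roughly 25% below to 40% above the declared content. If her container is a third overstrength, every bee gets a third more than she calculates. The lethal dose then appears a quarter lower with no formulation effect at all.

Before making syrup, she should mix the product and prepare three separate dilutions for chromatography against a certified standard. She should also spike a portion with a known quantity. Because a mismatch might originate in the measurement, poor recovery or inconsistent replicates must be resolved before any correction.

If the result matches the label within assay uncertainty, her calculation stands. If it differs, the dose per bee is the nominal dose × measured content ÷ labelled content, and her report should give both contents. She should keep the feeder design, add the assay, and compare with the pure substance only after that.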